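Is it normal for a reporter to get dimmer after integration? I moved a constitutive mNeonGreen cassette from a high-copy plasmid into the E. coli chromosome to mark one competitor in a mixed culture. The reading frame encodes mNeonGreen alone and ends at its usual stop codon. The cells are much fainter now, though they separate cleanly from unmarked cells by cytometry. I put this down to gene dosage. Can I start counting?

A cell's brightness reflects how fast it makes fluorescent protein and how fast that protein is diluted or destroyed. Going from many gene copies to one cuts production, so the cells get fainter.

There is an extra problem when the protein carries an ssrA degradation tag. An AAV tag that behaves well on a plasmid can wipe out a chromosomal signal, even with a strong promoter. Someone tracking falling transcription at single copy should therefore begin with ASV, which already brings mNeonGreen's half-life to around an hour. Labs disagree on how general this is, so that person would need to test it against an untagged control.

Your protein has no tag, however, so gene dosage is the sensible explanation, and a stable marker suits your purpose. Go ahead. Run each competitor alone, set a gate between them, and check that they remain separate at the growth stages you will sample. Then apply that gate to the mixtures and divide fluorescent events by total bacterial events.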